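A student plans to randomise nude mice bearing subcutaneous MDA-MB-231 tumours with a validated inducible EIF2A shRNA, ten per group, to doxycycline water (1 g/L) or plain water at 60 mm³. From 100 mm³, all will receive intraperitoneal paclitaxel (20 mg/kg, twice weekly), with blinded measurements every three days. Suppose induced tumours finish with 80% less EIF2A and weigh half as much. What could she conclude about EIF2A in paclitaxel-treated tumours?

The groups differ in doxycycline exposure as well as EIF2A, so the first question is whether the inducer could halve tumour weight. Doxycycline can inhibit mitochondrial translation and matrix metalloproteinases. However, 1 g/L in drinking water is an ordinary induction dose, giving plasma levels of very roughly 1 µg/mL, while marked growth inhibition generally requires several times that or more. A modest contribution alongside paclitaxel is possible, but a twofold effect is unlikely, provided the mice keep drinking and maintain comparable body weights. A control-shRNA cohort given doxycycline and paclitaxel would measure that contribution directly.

A separate risk is reading the result as sensitisation to paclitaxel. Every mouse receives the drug, and induction begins before treatment. A knockdown that halved growth by itself could therefore give the same final weights as one that only improved the drug response. Growth between 60 and 100 mm³ is too brief to distinguish these, especially while knockdown is still developing. This limits the mechanistic claim but leaves the comparison among treated tumours intact.

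She could reasonably conclude that inducing about 80% EIF2A knockdown roughly halves final tumour mass under this paclitaxel regimen, most likely because EIF2A supports tumour growth or survival in those conditions. To claim that EIF2A specifically protects against paclitaxel, she would need induced and uninduced groups without the drug, showing that knockdown has a greater proportional effect when paclitaxel is present.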